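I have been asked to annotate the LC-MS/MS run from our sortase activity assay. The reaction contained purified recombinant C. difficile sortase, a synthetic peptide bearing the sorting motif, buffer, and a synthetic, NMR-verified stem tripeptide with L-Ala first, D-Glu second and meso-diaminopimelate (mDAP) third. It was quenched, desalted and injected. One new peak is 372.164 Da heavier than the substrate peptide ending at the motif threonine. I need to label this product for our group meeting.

A hasty label could put the alanine at the wrong end, since 372.164 Da only tells me that the stem holds one Ala, one Glu and one mDAP. That matters when anchors are released from intact C. difficile with the presumed amidase CD27L. Those stems can lack L-Ala, begin at D-Glu and end in D-Ala, which gives exactly the formula of the ordinary tripeptide. Either the lysin or the cells' own hydrolases could be responsible.

My tube, however, held no cells and no lytic enzyme. The acceptor was a verified synthetic tripeptide, so there was never a fourth-position D-Ala to confuse with the first residue. The usual reading is right.

I will add 71.0371 Da for Ala, 129.0426 for Glu and 172.0848 for mDAP to the peptide ending at threonine, and check the precursor's mass error. Then I will annotate the fragments as usual, looking for threonine-containing y ions shifted by 172.085 Da to confirm attachment through mDAP. The slide will show the tripeptide we supplied, with L-Ala first.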